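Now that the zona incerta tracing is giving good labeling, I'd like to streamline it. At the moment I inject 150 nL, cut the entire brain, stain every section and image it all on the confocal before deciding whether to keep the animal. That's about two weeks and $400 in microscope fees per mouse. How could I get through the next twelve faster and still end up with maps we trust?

Decide whether to keep each animal from its injection site first, then map only the keepers on a slide scanner or tiling widefield microscope. Leave the 150 nL injection alone, since it works and you'll want the new brains to match the old ones.

- Screen before staining. Cut through zona incerta, mount every second or third section with DAPI and check native fluorescence, or stain just those sections if your tracer needs it. Include the track and both ends of the deposit.
- Write down your acceptance rules beforehand. For example, require at least 80% of the deposit or starter cells within zona incerta, with minimal spread into ventral thalamus, subthalamic nucleus or lateral hypothalamus.
- Cut the keepers at 50 µm into four series and stain one. Store the others in cryoprotectant at minus 20 °C, so you can fill in small nuclei later.
- Scan at 10x with fixed settings. Save the confocal for a few fields where you need to distinguish boutons from passing axons or show colocalization.
- Stain four to six brains together, then register and quantify them with ABBA and QuPath using the same settings.

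Before switching, take every fourth section from two brains you've already imaged fully and rerun the analysis. If the regional rankings and proportions hold, you have evidence that the sampling is adequate. If small targets drop out, use every second section through those levels. Also rescan a few existing slides on the widefield to confirm that it detects your faintest projection of interest.

I'd expect a decision within a day of sectioning and three or four weeks of processing for all twelve, with far lower fees. If you only have the confocal, single-plane 10x tiles with the pinhole opened will still save most of the imaging time. Do map one or two near misses, as they show which labeling comes from the neighbors.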